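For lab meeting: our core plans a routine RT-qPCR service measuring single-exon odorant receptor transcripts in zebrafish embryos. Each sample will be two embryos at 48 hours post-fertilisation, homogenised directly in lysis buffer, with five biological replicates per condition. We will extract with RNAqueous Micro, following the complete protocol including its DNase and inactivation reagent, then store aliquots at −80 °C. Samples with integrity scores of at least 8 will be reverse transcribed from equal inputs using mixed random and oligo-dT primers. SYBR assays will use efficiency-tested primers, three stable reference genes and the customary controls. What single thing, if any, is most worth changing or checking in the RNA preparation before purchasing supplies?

Two embryos at 48 hours should yield a few hundred nanograms of RNA or more, which suits a microscale kit. Direct lysis limits degradation, the integrity threshold catches damaged samples, and the inactivation reagent removes DNase and divalent cations without heating the RNA. None of these steps needs changing.

The remaining question is whether a routine DNase treatment is sufficient. It normally is because the target transcript greatly outnumbers its gene, or because primers spanning an intron exclude the surviving DNA. A single-exon target loses the second protection. Odorant receptors may also lose the first, since each is expressed in only a few olfactory neurons, while every cell in the embryo contributes genomic template.

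A rough estimate shows the scale. Two embryos contain on the order of 100,000 cells, giving about 200,000 copies of each locus. If twenty neurons each hold a few hundred to a thousand transcripts of a given receptor, there are only about 5,000 to 20,000 RNA copies, and reverse transcription will recover only some. These expression figures are guesses, but they suggest that even 99% removal of DNA could leave a background comparable to the cDNA signal. Melt curves would not distinguish the two identical products, and abundant reference genes would look normal.

The customary no-reverse-transcriptase controls would reveal this, so the main risk is a service that routinely produces unusable samples after the supplies have been bought. Whether the kit's digestion clears enough DNA cannot be inferred from following its protocol correctly.

The check worth making before a bulk purchase is therefore a pilot on a few two-embryo preparations, run with and without reverse transcriptase using the weakest receptor assays. If the controls are negative or at least five cycles later, corresponding to about 3% background or less, the preparation can be adopted unchanged. Otherwise, it needs a stronger or second DNase digestion, confirmed by the same test.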